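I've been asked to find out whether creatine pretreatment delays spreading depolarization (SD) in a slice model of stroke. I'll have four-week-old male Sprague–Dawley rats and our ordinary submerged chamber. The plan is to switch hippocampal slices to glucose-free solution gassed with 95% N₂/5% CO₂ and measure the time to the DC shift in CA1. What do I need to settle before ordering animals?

Rats, submerged slices and SD make me stop for a moment. That combination is a problem when one waits for SD to arise spontaneously in 0 Mg²⁺/5 mM K⁺. There, young rats of this strain give little or no SD in an hour, and I would want mice with flow on both sides of the slice.

But I'm removing oxygen and glucose. ATP runs down, the sodium pump fails, and the tissue is driven to depolarize. Submerged rat slices do this reliably, so the low-magnesium rates give me no reason to change animal or rig.

That leaves the usual procedure:

1. I'll cut slices at one thickness and let them recover in oxygenated artificial cerebrospinal fluid for at least an hour.
2. I'll split each rat's slices at random between creatine and control, match their incubation times, and have a colleague code the containers.
3. I'll keep temperature, flow and bath depth constant, since they affect how quickly energy fails. I also need to measure how long new solution takes to reach the bath.
4. With a DC-coupled electrode in CA1, I'll confirm a healthy evoked response and collect ten minutes of stable baseline.
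5. I'll switch to the pre-gassed deprivation solution, with sucrose replacing glucose to preserve osmolarity, through tubing that admits little oxygen.
6. I'll measure latency from the solution's arrival to the start of the abrupt negative shift. Any slice that hasn't depolarized by a preset cutoff stays in as a censored observation, because dropping it could hide protection.
7. I'll alternate the coded groups through the day and compare latencies with allowance for slices coming from the same rat.

If controls are unusually slow, I'll look for oxygen leaking in or a cool bath. I'm going ahead with the rats and the chamber we have.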